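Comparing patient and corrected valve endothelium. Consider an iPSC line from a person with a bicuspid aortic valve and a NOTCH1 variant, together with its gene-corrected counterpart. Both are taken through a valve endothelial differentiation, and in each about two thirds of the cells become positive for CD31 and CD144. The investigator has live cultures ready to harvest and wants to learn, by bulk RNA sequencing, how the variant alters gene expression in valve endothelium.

Matching endothelial yields do not guarantee matching cell types. CD31 and CD144 label both endocardial and vascular cells, and valve protocols make both. With vascular fraction f, a gene measures about (1 − f)E + fV, where E and V are its endocardial and vascular levels. Suppose V is ten times E. Fractions of 0.1 and 0.3 would give 1.9E and 3.7E, a nearly twofold difference with no change inside either cell type.

The remedy is to sort each culture further, **keeping live LEPR+ CLDN5− endothelium and removing CLDN5+ cells**. The leptin receptor, LEPR, is enriched in endocardium, including that of the valves, while claudin-5 is vascular. The familiar marker NPR3 is unsuitable because it selects chamber endocardium and would discard the very cells under investigation.

Begin by testing antibodies against extracellular epitopes on unfixed cells. Include known vascular cells, since the many CLDN5 antibodies that bind the cytoplasmic tail cannot stain an intact cell. Stain the harvest for viability, CD144, LEPR and CLDN5, retaining CD31 until you have confirmed that all CD144+ cells carry it. Gate live singlets, then CD144+ events, and display LEPR against CLDN5 with thresholds from fluorescence-minus-one controls. Collect the LEPR+ CLDN5− quadrant, save CLDN5+ cells for comparison, and note f for every batch of both genotypes. Where LEPR is too dim, collect CD144+ CLDN5− cells and verify LEPR enrichment later.

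Before sequencing, use qPCR to confirm CDH5 in both fractions, with higher LEPR and much lower CLDN5 in the endocardial one. ADGRG6, ART4 and TMEM108 should favor that fraction, and PDGFB, A2M and PREX2 the other. Weak NPR3 does not exclude valve identity. If the fractions fail to separate, look for alternative surface markers in human fetal single-cell data, treating valve, chamber and vascular clusters separately.

Experience with this sort is limited to one line and protocol, and purity has not been confirmed across the transcriptome, so try both lines at small scale first. The gate retains chamber cells and the product is fetal-like. Report it as endocardial-enriched pending comparison with primary valve cells.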